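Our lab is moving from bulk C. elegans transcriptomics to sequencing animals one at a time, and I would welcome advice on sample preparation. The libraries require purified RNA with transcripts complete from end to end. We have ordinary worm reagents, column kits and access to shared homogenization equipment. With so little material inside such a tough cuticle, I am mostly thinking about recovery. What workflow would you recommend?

Bead-mill the worms intact. Softening them first with warm detergent and proteinase K adds no appreciable recovery and can badly degrade RNA, even if milling follows.

Place each animal with a 5 mm steel bead in 350 µL of RLT containing 1% beta-mercaptoethanol. Without waiting or heating, shake at 20–30 Hz for two 2-minute runs. Spin, mix the supernatant with one volume of 70% ethanol, and column-purify.

These settings need piloting on small pools. Judge them by electrophoresis, since concentration hides breakage, and check each individual's cDNA lengths because pools cannot guarantee single-worm quality.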